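A mouse geneticist would naturally assume that waiting longer after inducing a deletion gives a cleaner knockout. But if sperm precursors need the gene, deficient cells die, and late samples consist largely of cells that escaped deletion.

Likewise, non-growing yeast living on carbon-13 formate can gain label in their metabolites and then lose it despite refeeding, probably because they starve and draw on old, unlabelled carbon. In both cases, waiting removes what it was meant to increase.

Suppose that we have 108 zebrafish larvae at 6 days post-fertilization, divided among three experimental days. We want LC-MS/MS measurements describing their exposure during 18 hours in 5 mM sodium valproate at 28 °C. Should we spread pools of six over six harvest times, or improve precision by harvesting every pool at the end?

The second design judges a long process by its finish, when losses may have undone early gains. The bath, like the formate feed, secures only the supply, and the last larvae, like the late testis sample, may conceal what came before. Early exposure would be understated.

Choose the spread, because valproate need not rise to a plateau. It can run about 1 : 3 : 1 at 5 minutes, 1 hour and 18 hours, falling from roughly 2.5% of the bath to under 1%. Other laboratories' findings vary, so check at those times, adding 30 minutes, 3 hours and 8 hours. Calibrate in larval matrix down to 5 µM in tissue, since the last pool may be as dilute as the first.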